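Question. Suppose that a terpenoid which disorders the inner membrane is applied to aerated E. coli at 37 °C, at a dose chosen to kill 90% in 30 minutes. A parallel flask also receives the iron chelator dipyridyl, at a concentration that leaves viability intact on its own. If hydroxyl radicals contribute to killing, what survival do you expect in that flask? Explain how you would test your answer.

Model answer. We are asked to predict a combination from what its components do separately. That is unreliable, because one stress can change how a cell responds to another. The tempting prediction is better survival, since chelation should restrict Fenton chemistry. Anyone relying on it would take equal or worse survival as proof that radicals are irrelevant.

In fact, the direction cannot be predicted. Findings differ among laboratories: dipyridyl protects against several membrane-active compounds, but it can also intensify killing, DNA breaks and the radical signal, despite being innocuous alone. Neither the frequency nor the cause of this reversal is established.

I would test terpenoid and solvent at 0, 250 and 500 µM chelator in three independent cultures, pairing viable counts with flow cytometry of the radical probe HPF and unstained controls. A fall in both signal and killing would support a contribution. No rescue with a persistent signal would leave the question open. I would then compare aerobic and anaerobic cultures without chelator, where undiminished killing would show that reactive oxygen is not required.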